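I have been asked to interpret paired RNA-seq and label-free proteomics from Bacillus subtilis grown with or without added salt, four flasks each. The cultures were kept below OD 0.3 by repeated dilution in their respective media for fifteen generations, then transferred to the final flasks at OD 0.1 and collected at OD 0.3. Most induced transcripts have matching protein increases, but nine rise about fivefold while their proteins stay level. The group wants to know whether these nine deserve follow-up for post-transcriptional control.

Data like these arise from two pools with different memories. Bacterial transcripts reflect the last few minutes, while stable proteins reflect several generations of synthesis. That matters when cells are collected one or two doublings out of stationary phase. An untreated overnight can induce the treatment's own targets, even more than a treated overnight does, and the protein it passes on hides real induction.

My final flasks only tripled in density, so a third of their biomass came from the inoculum. However, that inoculum had already spent fifteen generations growing exponentially in the same medium. Anything left from a stationary culture was diluted more than 30,000-fold, and the protein transferred was already at the level appropriate to each condition. Inheritance cannot explain these nine.

I will do the ordinary comparison. I will estimate RNA and protein log ratios with confidence intervals, test their difference with correction for multiple testing, and confirm that each protein has several well-measured unique peptides. Genes that pass go forward as candidates for altered translation or degradation.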